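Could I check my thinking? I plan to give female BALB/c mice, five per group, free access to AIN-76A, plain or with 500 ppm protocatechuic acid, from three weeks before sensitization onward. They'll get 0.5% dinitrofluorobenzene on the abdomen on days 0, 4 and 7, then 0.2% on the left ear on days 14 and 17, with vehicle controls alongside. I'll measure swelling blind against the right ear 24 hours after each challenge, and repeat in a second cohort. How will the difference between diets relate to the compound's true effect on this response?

Ear thickness responds to oedema and infiltrating cells, whatever their cause, so the first question is whether anything besides hapten-specific inflammation could separate the diets. Dinitrofluorobenzene is also an irritant, and a compound that reduced irritation could resemble one that reduced hypersensitivity. At 0.2%, however, irritant swelling at 24 hours is normally small beside the response of repeatedly sensitized mice. It could account for a marginal difference, but hardly a substantial one. Vehicle-sensitized mice challenged with the hapten would show its size directly.

The diet might also act through reduced eating, since undernutrition suppresses these responses. That would require an appreciable fall in intake or weight. At roughly 3 g of food daily, a 20 g mouse receives about 75 mg/kg of protocatechuic acid, a well-tolerated amount making up only 0.05% of an otherwise identical diet. Such a fall is unlikely, and routine weighing would reveal it.

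Grooming could carry hapten to the right ear and hide some swelling by thickening the reference. Yet the hapten binds skin proteins quickly, so the transferred dose should be small and similar on both diets. If the compound did nothing, both sensitized groups would therefore show strong, comparable left-ear swelling, with vehicle controls near zero. Nothing in the procedure should create a consistent gap between them.

The difference between diets should thus be a fair estimate of the true effect of this dietary dose, in both direction and approximate size, within sampling error. Because feeding spans sensitization and challenge, it measures the combined effect on both phases. The day 18 reading includes residual inflammation from the first challenge and is best reported separately from day 15, as the response to repeated challenge. The plan can proceed as described.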